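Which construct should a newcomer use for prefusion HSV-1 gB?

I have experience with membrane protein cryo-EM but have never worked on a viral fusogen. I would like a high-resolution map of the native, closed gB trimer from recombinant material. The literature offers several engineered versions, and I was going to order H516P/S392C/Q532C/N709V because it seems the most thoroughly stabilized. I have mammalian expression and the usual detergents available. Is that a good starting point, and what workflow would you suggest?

Order wild type. Full-length gB survives gentle extraction well, and you can expect roughly 80% of the particles to be closed. The quadruple mutant adopts an open, primed conformation despite its prefusion label.

The reason is that a proline cannot selectively block the postfusion helix when the closed state needs the same helix straight. The state that tolerates H516P or N511P is the intermediate, whose central helices splay and kink. Here is the workflow I would use.

1. Put a signal peptide and an N-terminal affinity tag ahead of residues 31–904. Express the protein in human suspension cells, and use DDM/CHS at pH 8 for extraction.

2. Leave its built-in restraints alone. The fusion loops are held by the membrane-proximal region, and the protomers are linked by a tethering helix at about 90–105. Losing that link sends the trimer to postfusion.

3. Add S392C/A527C, with no proline, only if you need homogeneity. It joins domain II to the central helix at positions that meet in the closed trimer. Domain II slides down almost two turns on priming, toward 532, which is why Q532C is no substitute. The bond does bend the 392 loop out of its native shape.

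4. Keep classifying in 3D after you have removed the postfusion rods, and tally every state. Look for an intact apex over a straight, tight helix bundle. Primed particles appear cracked from above, with kinked tips and blurred tether density.

5. Judge any mutant by comparing its map with wild type, from virions if such a map is available. Antibodies sold or described as prefusion-specific may bind primed gB too.

The proportions are not widely replicated, apply to detergent, and may undercount aggregated postfusion protein, so inspect your micrographs and make your own tally. It also remains unclear whether priming is a required fusion step or natural flexibility.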